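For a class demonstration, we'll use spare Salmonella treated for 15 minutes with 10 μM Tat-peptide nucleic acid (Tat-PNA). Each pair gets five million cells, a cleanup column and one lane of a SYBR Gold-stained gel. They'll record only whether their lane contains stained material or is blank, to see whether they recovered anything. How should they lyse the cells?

Best answer: The tiny pellets may look inadequate, but five million cells give enough RNA for that stain.

Using pretreated material does raise the question of whether a standard extraction still behaves normally. After Tat-PNA, hot formamide shifts the apparent sizes of 23S and 16S rRNA even with cleanup, whereas lysozyme lysis doesn't. The reason is unknown, and anyone interpreting sizes should validate their extraction with the intact conjugate.

To mislead, though, the shift needs a conclusion that depends on band position. Your students are scoring presence alone, and a displaced band counts just as well. Use ordinary hot formamide lysis, pass the extract through the column, and load the gel.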